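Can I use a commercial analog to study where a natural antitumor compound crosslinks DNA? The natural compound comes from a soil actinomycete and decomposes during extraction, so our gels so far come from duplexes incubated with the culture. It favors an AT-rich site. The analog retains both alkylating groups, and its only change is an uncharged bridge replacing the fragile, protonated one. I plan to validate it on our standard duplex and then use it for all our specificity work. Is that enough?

The detail that stands out is the lost charge on the bridge. If that bridge lies in the minor groove, it may both draw the compound to AT-rich DNA and keep it off GC pairs, whose guanine amino groups get in its way. Replacing it would weaken your standard site while opening others. The preference can pass right through equality, leaving an analog that barely touches the natural target but crosslinks GC-centered sites well. Your one positive control could make a reactive compound look dead, or pass a misleading one at high dose.

Here is what I would do.

1. Build a matched set of duplexes with one site apiece, avoiding overlaps that boost yield. Change central, reacting and flanking pairs to GC, one and two at a time. Single changes alone can miss a strong exclusion.
2. Expose the full set to the analog, the producing culture and an isogenic nonproducer. Match the pH as closely as you can.
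3. Run denaturing gels and express the crosslinked band as a fraction of the crosslinked and uncrosslinked bands together. Find each agent's best duplex, choose an exposure that does not saturate it, and rank within that agent. Absolute yields from a culture and a stock solution are not comparable.
4. Depurinate with heat, cleave with piperidine and identify the fragments by mass spectrometry. Include samples without a crosslink band, which may still carry single-strand adducts.
5. Compare the intact crosslinked duplex's mass gain with the predicted value. Agreement will not tell you which isomer formed.

Use the analog for specificity work only if the order and the modified bases match, and it spares what the natural compound spares. Do not assume it will fail, though. Support for reversal is narrow, and the bridge's role has not been cleanly separated from pH and cyclization effects.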